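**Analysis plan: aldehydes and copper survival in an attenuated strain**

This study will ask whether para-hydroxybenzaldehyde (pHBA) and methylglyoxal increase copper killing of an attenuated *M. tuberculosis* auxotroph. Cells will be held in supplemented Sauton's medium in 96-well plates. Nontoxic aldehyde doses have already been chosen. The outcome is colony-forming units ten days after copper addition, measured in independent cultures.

**Comparisons.** Each aldehyde will be added either 24 hours before copper or together with it. Schedules will never be pooled, because opposite effects could cancel, and either schedule alone could miss a sensitizer.

**Predictions.** We expect sensitization from early pHBA and simultaneous methylglyoxal. We expect extra survivors from early methylglyoxal and possibly from simultaneous pHBA. These expectations come from one virulent strain background, and protection is unquantified, so both schedules require testing in our strain.

**Measurements.** Every run will include a copper series around 30 µM. Each schedule will have untreated, copper-only and aldehyde-only controls matched for time in medium. Plating will span undiluted through 10⁻⁶.

**Estimate.** Within each run, schedule and dose, we will calculate I = log10(combination / aldehyde only) − log10(copper only / untreated). Counts below detection will yield bounds.

**Decisions.** Interpretation requires unchanged aldehyde-only counts and countable copper-only survivors. Consistently negative values will be reported as sensitization and consistently positive values as protection, always with the schedule. We will report no sensitization only if neither schedule shows it.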